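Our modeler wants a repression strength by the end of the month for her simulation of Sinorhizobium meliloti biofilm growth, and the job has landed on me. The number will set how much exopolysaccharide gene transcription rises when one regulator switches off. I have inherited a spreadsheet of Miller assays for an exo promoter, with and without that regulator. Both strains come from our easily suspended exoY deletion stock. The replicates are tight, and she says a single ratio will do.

I should give her a ratio measured in strains that still make the polysaccharide. Dividing the spreadsheet columns assumes that losing exoY affects both strains proportionally. Yet blocking synthesis can change how a promoter responds to a regulator, so I could be building strong repression into a model of cells that have almost none. The evidence for this is slim and the mechanism unproven, so I need to check our own system.

1. I'll put the same reporter into wild type, the regulator mutant, the exoY mutant and the double mutant. The first two supply her parameter.

2. I'll grow independent cultures of all four side by side under the biofilm conditions she is simulating. Shaken flasks could give a different answer.

3. I'll homogenize whole cultures and check that aliquots agree, since clumps can also mislead me. Miller units are 1000 × (A420 − 1.75 × A550) / (minutes × milliliters assayed × OD600). If clumps survive, I'll lyse thoroughly and normalize all four strains to total protein in the assayed lysate.

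4. For each background, I'll work out the fold change and absolute difference caused by losing the regulator. A two-way ANOVA on log activity will test, through its interaction term, whether the fold changes differ.

5. If the backgrounds agree, the exoY stock is a fair substitute under these conditions. If only the exoY pair responds, I'll remake the strains to rule out secondary mutations. A response that persists gets labeled background dependent and stays out of her normal biofilm model.

6. If the intact pair barely differs, I'll examine other matrix components with deletions and reporters. The biofilm might still need this polysaccharide even though the regulator hardly affects its transcription.

I'll tell her today that the existing ratio is provisional and that the one she needs could be close to one.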